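Can a treatment change the instrument that measures it? Bacteriologists follow gene activation through a reporter enzyme, β-galactosidase. Oxidants make that activation read too low, probably by damaging the enzyme or hindering its synthesis, so a strong inducer can appear weak.

In Raman microscopy, an electric field turns the molecules of a liquid crystal, but also changes its refractive index and distorts the focus. Part of the apparent turning is optical. The mechanisms differ, but each treatment alters signal yield as well as its target.

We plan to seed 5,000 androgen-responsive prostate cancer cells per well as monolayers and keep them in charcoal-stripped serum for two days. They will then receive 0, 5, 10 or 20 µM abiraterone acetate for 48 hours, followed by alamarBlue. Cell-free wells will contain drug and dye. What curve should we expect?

Fluorescence also has a yield, the dye reduced per cell, and any drug that shifts a yield will seem to shift the quantity measured. Dye reduction stands where enzyme activity and focus stood. Analogy cannot supply the direction, but here it is known to be upward, so an inhibitor could pass for a stimulant.

Expect fluorescence to climb above vehicle, most clearly at 10 and 20 µM, with DNA and ATP flat or slightly lower. The cell-free wells will look clean. Measure DNA and ATP in matched wells at every dose, and claim growth only if DNA or direct counts rise.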